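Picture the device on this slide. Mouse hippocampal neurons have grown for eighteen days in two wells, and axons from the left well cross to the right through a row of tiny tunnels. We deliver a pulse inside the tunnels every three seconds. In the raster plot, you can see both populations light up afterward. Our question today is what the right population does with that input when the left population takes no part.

Block the excitatory synapses on the left, using CPP and CNQX at 50 µM each. That choice matters more than anything else today. Spikes will still run backward into the left well, but they can no longer recruit a burst, and the axons still carry your pulse forward.

Many of you would have picked tetrodotoxin. Remember that it blocks the very sodium channels your electrode needs. Even with fluid flowing against it, you may keep only about a tenth of your responses, while the right well fires spontaneously as though nothing had happened. We suspect seepage into the tunnels, although the evidence is limited and indirect.

So test your own device. Record a baseline, add the antagonists, and hold the right well's fluid about 2 mm higher to protect its synapses. Let 20 minutes pass, stimulate again, and count spikes from 10 to 300 ms after each pulse. Include a sham exchange. You should see the left response collapse and the right survive. If the right weakens too, look for escaping antagonist.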